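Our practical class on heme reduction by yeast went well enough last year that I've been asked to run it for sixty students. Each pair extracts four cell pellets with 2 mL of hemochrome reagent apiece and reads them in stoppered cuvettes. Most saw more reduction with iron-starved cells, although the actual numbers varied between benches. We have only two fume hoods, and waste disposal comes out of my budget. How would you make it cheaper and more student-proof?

I'd halve everything, using half the cells and hemin and 1 mL of final extract in stoppered semi-micro cuvettes. That roughly preserves the absorbance and cuts extract waste for thirty pairs from 240 to about 120 mL. Check the beam height first, and use glass, since pyridine attacks polystyrene and acrylic. Rinses can easily outweigh the extracts, so have a demonstrator do small ones, and ask whether disposal is charged per container before buying cuvettes.

Grow the cultures centrally and hand out matched aliquots, two iron-starved and two replete per pair. Put a fixed-volume dispenser in each hood and run three waves of ten pairs, with only closed vessels leaving the hoods.

If your reagent is 40% pyridine, dilute it, since that strength on yeast makes the ferrous signal climb, probably through lysis. Extracting in 10% and bringing the supernatant to 20% is gentlest, but 20% in 0.2 M NaOH throughout is fairly stable and saves students a step. Spin the cells out after one to two minutes, and check beforehand that repeat scans agree.

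Otherwise, the variation probably comes mostly from reoxidation, so fix the interval between extraction and reading. Have students finish all four initial readings before a demonstrator adds dithionite, because carryover makes samples look fully reduced, and wash cuvettes well between waves. Each pair can then enter its starved-to-replete ratio in a class spreadsheet, which should agree better than the raw percentages. Keep spare pellets and example spectra for mishaps.

If the lesson is really about iron regulation, switch to a ferric reductase assay with ferric citrate and ferrozine, read at 562 nm. It no longer measures heme, but works on the open bench in plastic cuvettes and turns visibly purple.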